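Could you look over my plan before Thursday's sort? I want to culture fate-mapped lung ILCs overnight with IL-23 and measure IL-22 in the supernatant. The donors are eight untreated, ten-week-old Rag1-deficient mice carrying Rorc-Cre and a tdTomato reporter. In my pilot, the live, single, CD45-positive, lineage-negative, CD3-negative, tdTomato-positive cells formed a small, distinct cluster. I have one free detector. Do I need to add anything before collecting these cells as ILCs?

Sort with the gate you have. The time to add a marker is when Rorc fate-mapping mice have T cells, because those also carry the reporter and can lose surface CD3 and TCRβ. They can then form roughly 40–80% of the supposed ILCs, and you would exclude CD5-positive cells, preferably in a separate channel. Your donors lack Rag1, so they have no mature T cells to contaminate the sort. Leave the detector free, collect the tdTomato-positive cluster, run your usual post-sort check and report the cells as fate-mapped ILCs.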